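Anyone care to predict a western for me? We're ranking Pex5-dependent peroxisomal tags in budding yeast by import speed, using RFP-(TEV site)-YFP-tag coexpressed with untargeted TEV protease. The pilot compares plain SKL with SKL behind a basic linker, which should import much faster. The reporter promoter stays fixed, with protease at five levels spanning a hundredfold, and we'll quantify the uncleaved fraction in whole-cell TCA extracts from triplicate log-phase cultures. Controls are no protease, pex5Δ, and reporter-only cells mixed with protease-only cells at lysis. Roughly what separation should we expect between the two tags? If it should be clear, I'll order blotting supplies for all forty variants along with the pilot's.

A newly made reporter spends perhaps minutes in the cytosol, where either Pex5 delivers it or TEV cuts it. If delivery ends the danger, the uncleaved fraction is roughly the import rate divided by the sum of the import and cleavage rates. At the best protease level, a threefold speed difference would give about 63% versus 37% uncleaved, and your hundredfold titration has a reasonable chance of finding that window.

But the reporter then sits in the peroxisome for hours before you harvest, and that calculation requires it to be safe throughout. Peroxisomes import folded proteins, including partners with no targeting signal of their own. A TEV molecule bound to a reporter when Pex5 takes it could ride in too. That binding is brief, so such trips may be rare, but a passenger would arrive in a tiny compartment packed with substrate and could cut repeatedly. Your blot would then reflect protease entry and storage time as well as import speed. The faster tag might even bring in more protease. Lowering expression would not necessarily rescue this, since it also reduces the cytosolic cutting you need.

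At harvest, TCA should stop cleavage promptly, and your mixed-cell control covers cutting during extraction. The no-protease strain covers endogenous breakdown, while pex5Δ shows what happens without import. None of them establishes that imported reporter stays intact.

So I would expect the basic linker to come out ahead if the compartment stays protective, but the gap could shrink to almost nothing, and I wouldn't budget on clear separation.

Add one check to the pilot, at an intermediate TEV level with both tags: treat an organelle pellet with proteinase K, with and without detergent, and blot for RFP, blocking TEV with iodoacetamide during preparation. Monomeric RFP released in the cytosol has no tag, so a membrane-protected cleaved RFP fragment points to cutting after entry. If that fragment is substantial, redesign the readout before scaling up. If it is scarce and the tags separate beyond replicate scatter, proceed to the forty. For now, order only the pilot's supplies.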